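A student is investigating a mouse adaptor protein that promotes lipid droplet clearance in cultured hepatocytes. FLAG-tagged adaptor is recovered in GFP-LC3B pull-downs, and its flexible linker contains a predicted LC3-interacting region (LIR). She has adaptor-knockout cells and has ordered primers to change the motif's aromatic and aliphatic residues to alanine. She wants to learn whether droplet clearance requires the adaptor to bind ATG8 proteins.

**Question 1. Suppose her mutant loses LC3B binding but restores clearance. Is ATG8 binding dispensable?**

She cannot tell. Two alanines can disrupt LC3B binding while sparing most other ATG8 interactions, and those may be enough to clear droplets. Normal rescue by a protein that still binds some paralogs does not establish independence from the family.

**Question 2. What should she build and measure before describing a mutant as binding-deficient?**

She should make a short deletion in parallel and test both mutants against all six paralogs. Counting the aromatic residue as 0, removing −1 through +8 takes out the core and its C-terminal flank. She should refine this using conservation and a peptide-ATG8 model, avoiding targeting signals and folded regions.

Each FLAG construct, including wild type, is co-expressed separately with free GFP or GFP fused to LC3A, LC3B, LC3C, GABARAP, GABARAPL1 or GABARAPL2. The LC3C bait will be human, since mice lack that paralog. She captures GFP and probes inputs and eluates for FLAG, GFP and endogenous p62, which verifies bait function. Reduced recovery of wild type by LC3B F52A/L53A would support a LIR-type contact.

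Her score is eluted FLAG ÷ input FLAG ÷ eluted bait, relative to wild type. It must drop strongly across repeats for every paralog the adaptor normally binds, while abundance, localization and turnover stay normal. Persistent binding calls for new boundaries or a search for a second site.

**Question 3. How does she connect binding to clearance?**

She runs the rescue with both mutants and asks whether clearance tracks binding. Because deletions can break other things, she checks the adaptor's other activities and depletes several paralogs one at a time. Removing a relevant paralog should reduce wild-type activity and affect the deletion less. Evidence for this deletion design is limited, and its boundaries may not transfer. If the alanine mutant passes her whole panel, that smaller change is preferable.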